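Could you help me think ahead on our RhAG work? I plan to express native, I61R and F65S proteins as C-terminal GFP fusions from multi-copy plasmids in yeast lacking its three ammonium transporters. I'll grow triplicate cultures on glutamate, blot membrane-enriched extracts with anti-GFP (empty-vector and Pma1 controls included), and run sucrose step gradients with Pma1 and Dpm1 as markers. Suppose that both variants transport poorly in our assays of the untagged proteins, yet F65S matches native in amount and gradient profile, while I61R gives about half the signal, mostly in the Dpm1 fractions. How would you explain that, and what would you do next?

Poor transport can mean that too little protein reaches the surface, or that the protein arrives but works badly. Your blots and gradients separate these possibilities, provided that GFP leaves the proteins behaving much as they do untagged. The tag sits on the cytoplasmic tail, away from the membrane region containing residues 61 and 65, and all three constructs carry it. A general tag effect would therefore appear in native too. To mislead you, GFP would have to selectively derail I61R or rescue F65S, and there is little reason to expect either.

The substitutions themselves explain the pattern well. Placing a charged arginine in a membrane helix is likely to disturb folding, causing ER retention and degradation. That fits both the Dpm1 cofractionation and the halved signal. F65S accumulates and distributes normally, so with native reaching the Pma1 fractions, its defect lies in transport itself, plausibly through an altered pore.

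Next, image the same strains, looking for perinuclear ER rings with I61R and matching distributions for native and F65S. Run a cycloheximide chase to see whether I61R turns over faster, and measure methylammonium uptake across concentrations to characterise any residual F65S activity.

I would interpret F65S as a correctly delivered but functionally impaired transporter, and I61R as mainly a folding and trafficking mutant, leaving open whether the little that reaches the surface can transport.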